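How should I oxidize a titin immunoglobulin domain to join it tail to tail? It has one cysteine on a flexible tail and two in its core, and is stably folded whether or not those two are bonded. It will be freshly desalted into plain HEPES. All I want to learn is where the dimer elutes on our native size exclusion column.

Leftover reductant is the usual concern, but your desalting deals with that.

What catches my eye is that some potential targets are encased, and added chemicals often miss those. In fungal spectroscopy, a signal-boosting radical can fail when merely stirred with mycelium, probably because it cannot get among the wall polymers. Likewise, titin's core pairs can stay mostly reduced for days in 0.3% peroxide, probably screened by the fold, whereas adding 1 mM CuCl₂ closes most overnight.

Your core pair may well stay reduced, but that matters only if the measurement depends on it. The domain remains folded either way, so its elution will be essentially unchanged. Use dilute peroxide alone to link the exposed tails, run the column beside a monomer sample, and identify the dimer peak on a nonreducing gel.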